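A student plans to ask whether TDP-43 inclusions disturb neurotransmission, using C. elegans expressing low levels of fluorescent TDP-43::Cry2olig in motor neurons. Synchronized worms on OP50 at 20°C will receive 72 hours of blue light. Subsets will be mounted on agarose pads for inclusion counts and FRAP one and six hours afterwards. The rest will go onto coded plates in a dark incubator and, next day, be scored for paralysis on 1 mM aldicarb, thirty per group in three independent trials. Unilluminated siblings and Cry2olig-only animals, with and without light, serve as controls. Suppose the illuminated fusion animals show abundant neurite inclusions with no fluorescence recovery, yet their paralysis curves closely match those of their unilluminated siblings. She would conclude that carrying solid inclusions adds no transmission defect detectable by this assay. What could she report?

Aldicarb paralysis reflects acetylcholine accumulating at the neuromuscular junction, modified by inhibitory input and muscle responsiveness. Matching curves show that two groups respond similarly at the time of testing. They say something about inclusions only if one group then carries substantially more than the other.

That contrast could disappear if the inclusions cleared overnight. Light-driven Cry2olig clusters disperse in darkness, but over roughly tens of minutes. Inclusions that remain abundant and immobile after six hours have probably outgrown that reversibility. Persistence until the next day is therefore plausible, although FRAP measures molecular exchange and cannot exclude later clearance. Effects of blue light or the tag alone are covered by the Cry2olig-only groups.

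The weaker assumption is that unilluminated siblings are unaffected. TDP-43 aggregates on its own, and attaching a domain prone to oligomerization may encourage this even in darkness. Low expression reduces that possibility without removing it, and the stated result describes inclusions only in illuminated animals. If the siblings also carry them, the curves could match even though inclusions are harmful. Alternatively, dispersed TDP-43 might already impair transmission enough to conceal further damage. The existing Cry2olig-only curves help here, because a shared shift in both fusion groups would reveal a defect independent of illumination, though it would not identify the responsible form of the protein.

She can report with reasonable confidence that illumination produced no detectable change in next-day aldicarb sensitivity in fusion animals. The claim about carrying solid inclusions runs a real risk of being a false negative, and needs two precautions. She should count inclusions and check FRAP in both fusion groups at the time of the assay, protecting them from blue light until the first image. She should also read both curves against the Cry2olig-only controls. If the siblings are largely free of inclusions, the illuminated animals retain them, and there is room to detect further impairment, her conclusion is reasonable. Otherwise, the effect of inclusions remains untested.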